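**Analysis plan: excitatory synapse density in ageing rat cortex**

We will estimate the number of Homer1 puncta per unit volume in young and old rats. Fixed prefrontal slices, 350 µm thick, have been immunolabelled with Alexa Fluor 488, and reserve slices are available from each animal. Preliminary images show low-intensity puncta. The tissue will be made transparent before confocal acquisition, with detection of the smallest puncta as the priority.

Because iohexol increasingly dims this xanthene dye at higher concentrations, standard RIMS risks undercounting. We will instead use OPTIClear (32% iohexol, 25% 2,2'-thiodiethanol and 20% N-methylglucamine, all w/v, pH 7-8), whose additional solutes maintain the refractive index. Slices will equilibrate for six hours at 37 °C and be imaged immediately. Residual dimming is expected, and an advantage for puncta is unproven. Reserve slices will therefore confirm the choice against RIMS, judged by visibility at depth and by the medium-to-buffer ratio of background-subtracted surface intensity at matched settings.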